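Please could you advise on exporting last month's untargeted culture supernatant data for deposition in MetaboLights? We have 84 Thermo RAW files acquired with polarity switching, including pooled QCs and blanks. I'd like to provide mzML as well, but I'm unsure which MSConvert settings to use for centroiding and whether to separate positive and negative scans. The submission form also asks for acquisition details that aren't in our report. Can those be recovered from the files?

Use vendor centroiding, and deposit the untouched RAW files alongside mzML split by polarity. Mixed files are valid, but MetaboLights normally describes each polarity as a separate assay, and many processing tools expect just one.

With ProteoWizard on Windows, run:

msconvert *.raw --mzML --64 --zlib --filter "peakPicking vendor msLevel=1-" --filter "polarity positive" -o pos

Repeat with "polarity negative" and -o neg. Keep peakPicking first, because the vendor algorithm needs the original data, and skip intensity thresholds. Add _pos and _neg to the filenames so all 168 are unique. Try one pooled QC first, checking in SeeMS or MZmine that it is centroided and that the two scan counts add up to the original.

Most of the MS details are recoverable:

- The mzML records the instrument model, scan ranges, polarity and acquisition time, plus isolation windows and collision energies for any MS/MS.
- The RAW files hold more. Open the instrument method and tune data in FreeStyle or Qual Browser for resolution, AGC target, spray voltage, gas settings and source temperatures. Take stepped or normalised collision energies from here too.
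- The gradient, flow rate and column temperature are usually there if the LC was controlled through Xcalibur.
- Column details, mobile phase composition, extraction and QC preparation generally have to come from whoever ran the samples. Ask for their sequence file too.

Include the QCs and blanks in the sample sheet, clearly labelled, and distinguish solvent blanks from uninoculated medium. Each assay table should then have 84 rows, with both pointing to the same RAW files under Raw Spectral Data File and to their own mzML under Derived Spectral Data File. Add the injection order, which you can rebuild from the acquisition timestamps, so others can correct for drift, and record the ProteoWizard version and commands in the data transformation protocol.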